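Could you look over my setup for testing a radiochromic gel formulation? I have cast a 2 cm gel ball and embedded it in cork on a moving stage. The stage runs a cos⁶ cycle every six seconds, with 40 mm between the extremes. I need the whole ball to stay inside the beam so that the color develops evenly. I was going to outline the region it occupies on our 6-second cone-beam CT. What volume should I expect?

Expect to see only about 5 cc, although the ball sweeps nearly 17 cc. Away from its resting end, it appears in too few views to outline. This loss sets in sharply. At your ball's size, the envelope survives through 10 mm amplitude (half the travel), but drops to roughly 1.2 ball volumes from 15 mm. Yours is 20 mm.

Size the field from a 4DCT maximum intensity projection, checked against πd³/6 + πd²A/2 for diameter d and amplitude A. These cutoffs are unverified for your materials, so confirm with a 60-second scan.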